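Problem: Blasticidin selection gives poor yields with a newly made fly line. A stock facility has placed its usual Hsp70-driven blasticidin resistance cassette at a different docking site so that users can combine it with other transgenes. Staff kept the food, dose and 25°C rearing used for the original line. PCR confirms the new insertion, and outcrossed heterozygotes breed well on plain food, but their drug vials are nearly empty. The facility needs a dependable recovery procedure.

Suspect lower basal expression at the new site. Leaky Hsp70 activity can cover blasticidin, puromycin and G418 at one location, yet blasticidin may need induction elsewhere, and hph can need it even where the others do not. Simply cutting the dose risks admitting non-carriers.

Set up the outcross and non-carriers of the same background across several doses and vehicle. Use four vials per condition, with and without heat. Twenty-four hours after adding parents, stand the heated vials three-quarters deep in a 37°C bath for 30 minutes, then return them to 25°C. Repeat on days 3, 5 and 7, remove the parents, and count offspring through day 21.

For each heat treatment, divide adults on drug by adults on vehicle. Adopt the lowest dose that eliminates non-carriers while the outcross stays near 50%, and verify survivors by PCR. If only heated vials achieve this, make the shocks part of that line's protocol. Evidence covers few sites and the schedule is not optimised, so repeat this check whenever the marker or location changes.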